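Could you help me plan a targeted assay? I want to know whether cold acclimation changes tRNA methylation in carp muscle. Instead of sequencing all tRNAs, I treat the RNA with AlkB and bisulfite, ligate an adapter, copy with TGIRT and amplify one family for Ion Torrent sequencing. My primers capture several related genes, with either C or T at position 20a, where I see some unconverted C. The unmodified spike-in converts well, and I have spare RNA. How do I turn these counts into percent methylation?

First establish which transcripts supply those Cs, because your amplicon pools genes just as a mapping cluster does. Uridine at 20a can be modified to acp3U, which AlkB leaves intact and TGIRT often copies so that the read shows C. This happens before sequencing, so the instrument makes no difference, and your spike-in cannot reveal it.

1. Prepare untreated, AlkB-only and AlkB-plus-bisulfite libraries from each sample, with primers suited to converted or unconverted templates as appropriate.
2. List the base at 20a for every expressed gene you amplify.
3. Assign reads using other differences between the primers, choosing ones that survive conversion. Never sort on 20a, since miscopied reads would join the C group. From the AlkB-only library, estimate f, the C-encoding share.
4. In that library, measure e, the rate at which U-encoding members read as C. Do this at each temperature, since both quantities may shift. If the genes are inseparable, amplify a family with only U there and look for the same signature. Mismatches surviving AlkB suggest acp3U, whereas mismatches at C that AlkB removes suggest m3C.
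5. Compare retention with C/(C+T) ≈ f·m + (1−f)·e, where m is the conversion-resistant fraction of C-encoding transcripts. If f were 0.6 and e were 0.5, you would get 20% retention with no methylation. Dividing by f would inflate that to 33%. Call m5C only if independently assigned C-encoding reads retain C, or retention clearly exceeds (1−f)·e.
6. Check plausibility. Established sites include 34, 38, 48–50 and 72. Runs of retained C in other stem positions suggest poor conversion, and 5′ retention can come from trimming leading Ts.

If the site fails, omit it from your cold comparison and describe it as likely misincorporation at a modified uridine. Confirming acp3U would take independent evidence, such as mass spectrometry.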